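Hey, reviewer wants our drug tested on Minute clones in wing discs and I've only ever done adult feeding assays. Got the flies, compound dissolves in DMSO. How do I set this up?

Mix the drug into the larval food and move larvae onto it just after inducing clones, so it can't affect induction.

- Find the dose first. Try 1, 10 and 100 µM plus your effective adult dose, and take the highest that leaves pupariation timing and survival normal.
- Stir it into melted food cooled below about 50°C. Keep DMSO equal throughout, ideally 0.1% and no more than 0.3%, as larvae are more sensitive than adults.
- Collect eggs for 4 to 6 hours at 25°C. At about 48 hours, heat shock in a 37°C water bath, starting with 10 minutes for flip-out clones or 30 to 60 for mitotic ones.
- Transfer 30 to 40 larvae per vial and dissect about 72 hours later. Larvae that are Minute throughout need a day or two longer.
- Sex larvae before dissecting (testes are large, clear ovals towards the rear) and compare drug with DMSO within one sex and heat shock batch. Minute clones cover less of the pouch in males, so uneven sex ratios can mimic a drug effect.
- Fix in 4% formaldehyde for 20 minutes and stain with DAPI and anti-Dcp-1. Score pouch coverage and border death blind, in 15 to 20 discs per condition across three independent crosses.

Run neutral clones with and without drug too, to separate effects on competition from effects on growth. Blue food dye will confirm that the larvae are eating.

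If nothing changes, check a known target readout in the discs before calling it negative. For an unstable compound, provide fresh food daily.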